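A greasy tail anchors the protein Bcl-xL in membranes. Cut it off for easier purification and the protein still folds, but no longer inhibits a calcium channel, possibly because the tail positions it. Its relative Bcl-2 tolerates the cut. In general, an apparently spare part may support the working part, and relatives can differ.

**Exercise**

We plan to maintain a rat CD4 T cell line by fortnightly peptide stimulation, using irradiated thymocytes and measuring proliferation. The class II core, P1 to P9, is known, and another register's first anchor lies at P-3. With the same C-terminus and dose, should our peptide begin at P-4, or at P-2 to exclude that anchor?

**Solution**

The second option removes material merely because it lies outside the recognised site, and such cuts can weaken an interaction by withdrawing support. The outer flank corresponds to the tail, although no membrane anchoring is implied. Poor growth from understimulation might then be blamed on the line.

Begin at P-4. Native P-4 and P-3 can raise potency severalfold, glycines replace them incompletely, and deleting a rival anchor need not repay the loss. This comes from one mouse allele, so treat it as a suspicion in rats. Titrate the parent with P-4, P-3 and P-2 starts, and shorten further only when repeated curves retain both EC50 and maximum.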